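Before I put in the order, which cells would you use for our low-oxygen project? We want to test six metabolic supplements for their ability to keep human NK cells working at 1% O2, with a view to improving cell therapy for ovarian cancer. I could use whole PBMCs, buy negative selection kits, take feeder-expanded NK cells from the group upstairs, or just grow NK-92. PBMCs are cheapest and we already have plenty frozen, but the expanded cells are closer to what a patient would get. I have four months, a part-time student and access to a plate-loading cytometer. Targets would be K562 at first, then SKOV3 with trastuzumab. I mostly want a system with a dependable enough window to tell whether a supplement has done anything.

I'd take the expanded cells. They're closest to the therapy, usually retain CD16 for trastuzumab, and one batch can cover all six supplements.

- Bank three or four donors, and recover each thaw for 24 to 48 hours in 100 IU/mL IL-2.
- Check your window first, since expansion can blunt hypoxic suppression. Compare 72 hours at 1% O2 and room air, then four-hour K562 killing at the same oxygen levels, at effector:target ratios from 0.25:1 to 4:1.
- Screen where room-air killing is about 50%, including supplement-only target wells, then take the best two into SKOV3.

If the gap is small or inconsistent, pilot your PBMCs in 1 ng/mL IL-15. Whole PBMCs suit a cheap CD107a screen on day three (by day seven the gap can close), but supplements could act through other cells. If you order the kits, measure killing, since purified NK cells can degranulate normally against K562 despite hypoxia. Skip NK-92, which lacks CD16.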